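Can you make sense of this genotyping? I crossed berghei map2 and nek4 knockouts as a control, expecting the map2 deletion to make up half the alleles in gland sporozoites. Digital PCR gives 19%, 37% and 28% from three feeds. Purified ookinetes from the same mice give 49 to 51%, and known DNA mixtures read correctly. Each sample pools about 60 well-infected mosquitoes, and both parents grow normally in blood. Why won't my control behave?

My best bet is that sporozoites inheriting the map2 deletion are at a real disadvantage. Although map2 is known for its male role, the knockout is not reliably neutral after fertilisation, and its share can be low and erratic in oocysts and glands despite normal blood growth. Your ookinetes show that fertilisation is fine, the mixtures validate the assay, and 60 well-infected mosquitoes should swamp drift. But sporozoites are haploid, so a defect masked in the heterozygous ookinete can reappear as they form.

In order of likelihood:

- Losing map2 itself costs sporozoites something, though the mechanism is uncertain. An independent knockout would then show the same skew.
- The map2 clone carries a linked second mutation, or its cassette disturbs a neighbouring gene. Blood growth would not reveal a mosquito-stage defect. Test an independent knockout made in a recently transmitted parent.
- A few selfed or contaminating wild-type parasites outproduce the cross in mosquitoes. Your ookinete ratios make this unlikely unless the hybrids sporulate poorly. Recloning fixes contamination.

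First, measure the nek4 deletion in your existing gland DNA, since it segregates independently. A value near 50% points to selection at or near map2. Values around 81%, 63% and 72% would suggest nek4 selfing, while both deletions falling together would suggest wild-type contamination.

If you just need a working control, switch to a hap2 knockout as the female donor, and check that its deletion stays near 50% in oocysts and glands across feeds.

If you want the cause, run the current cross alongside an independent map2 knockout cross, plus each parent alone, which should give essentially no oocysts. Count and genotype midgut sporozoites around day 14, and haemolymph and gland sporozoites on days 18 to 21. A skew already present in midgut sporozoites implicates their formation, while a later one implicates egress, survival or gland invasion. Genotype whole day 10 midguts too, but keep ookinetes as your baseline, since oocysts may already be skewed.

If the new knockout gives 50%, retire the old one. If both skew, complementation will separate map2 from a neighbour effect. Avoid using your current cross to normalise gland data, because the bias varies too much between feeds.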